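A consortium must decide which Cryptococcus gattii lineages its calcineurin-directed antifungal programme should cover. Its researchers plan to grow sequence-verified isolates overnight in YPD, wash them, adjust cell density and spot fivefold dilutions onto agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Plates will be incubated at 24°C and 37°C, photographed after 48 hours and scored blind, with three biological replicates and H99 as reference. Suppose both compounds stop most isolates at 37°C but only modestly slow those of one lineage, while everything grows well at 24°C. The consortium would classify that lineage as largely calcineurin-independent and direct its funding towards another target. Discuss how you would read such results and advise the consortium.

Good growth at 24°C argues against general toxicity, and inhibition of the other isolates shows that both drugs are active in the agar. Matched inocula and vehicle plates make a loading artefact unlikely. FK506 and cyclosporin A also act through different binding proteins, FKBP12 and cyclophilin A, so a defect in just one would not explain tolerance to both.

Agreement between the drugs still does not prove that calcineurin is dispensable. Both must enter the cell and accumulate, so lower permeability or greater efflux in one lineage could leave its calcineurin partly active. H99 shows that these doses work in H99, which belongs to another species, and cannot establish equal inhibition in every isolate.

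Equal temperature also need not mean equal stress. This assay detects a need for calcineurin as cells approach their upper thermal limit. A more heat-tolerant lineage could manage at 37°C with calcineurin fully inhibited, yet need it a degree or two higher. The modest slowing would fit either explanation.

Most importantly, the funding decision concerns infection. Calcineurin also supports cell wall integrity and tolerance of ionic and other stresses encountered in a host. A lineage could grow on rich agar without it and still be unable to cause disease, in which case the consortium would be abandoning a useful target.

I would read the result as reduced inhibitor sensitivity under these conditions and keep the lineage in the programme pending two checks. First, delete the calcineurin catalytic subunit gene, CNA1, in representative tolerant and sensitive isolates, and compare parents, mutants and complemented strains from 37°C to 39°C. Second, test those strains in a mouse infection model. Retained virulence without calcineurin would justify redirecting funds. I am confident that the plates alone risk misclassification, though unsure which explanation would prove correct.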